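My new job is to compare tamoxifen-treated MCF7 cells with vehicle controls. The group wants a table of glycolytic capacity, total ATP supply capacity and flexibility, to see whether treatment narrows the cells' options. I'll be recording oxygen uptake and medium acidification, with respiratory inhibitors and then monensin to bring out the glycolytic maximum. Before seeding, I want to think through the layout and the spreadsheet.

MCF7 cells can show an apparent glycolytic capacity with no sugar supplied, once respiration is blocked and monensin is present. It comes to around a sixth of the glucose figure and survives the routine corrections. All three columns of my table depend on glycolytic capacity, and a glucose-only plate would give me no view of this floor.

First comes the layout. I can't assume tamoxifen leaves the floor unchanged, so each treatment gets wells with only 2 mM glutamine beside its 10 mM glucose wells. I also need cell-free blanks.

Next comes the run. I'll starve the whole plate for 25 minutes, deliver the fuels, add rotenone and myxothiazol at 1 µM apiece, and finish with monensin at 100 µM.

Then I'll inspect the glutamine wells at that last stage, since their near-zero readings before the drugs rule nothing out. If they look like blanks, I'll confirm that the cells stayed on and the glucose wells responded, and use the usual sheet. If they stand clearly above blanks, I'll list their apparent capacity as that treatment's floor.

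In that event, the sheet needs paired columns. Glycolytic capacity appears as measured and with the floor subtracted. I'll recompute total capacity and flexibility from each. Oxidative capacity stays the same because it comes from oxygen, and the pre-drug glucose rates stay untouched.

My legend will describe the subtracted columns as a sensitivity estimate. It is unknown whether the signal also occurs with glucose, and if it reflects true glycolysis, taking it away would undersell the cells.

Finally, I'll ask whether the tamoxifen conclusion is the same in both versions. If so, I'll report it with both sets of numbers. If not, I'll compare lactate released with protons produced over a matching post-drug window, for both fuels in both treatments. I'll retain values where the two roughly agree, strip out clearly unmatched acid where they don't, and judge tamoxifen on those capacities.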